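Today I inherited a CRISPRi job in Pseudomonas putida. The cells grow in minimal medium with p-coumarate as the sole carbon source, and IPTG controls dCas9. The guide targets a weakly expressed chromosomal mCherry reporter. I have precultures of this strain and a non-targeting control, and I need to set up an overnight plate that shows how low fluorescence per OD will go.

I will put the IPTG in at inoculation, as usual. That gives the cells the most doublings in which to dilute the mCherry they already contain.

I would think differently if the guide hit a gene needed to consume p-coumarate. Repression during lag might then favor cells with weak knockdown, and waiting for early exponential growth could give a stronger slowdown. But mCherry does nothing to feed the cell. Weakly repressed cells gain no advantage on this substrate, and waiting would only let more of a stable protein build up.

So I will wash both precultures, dilute them to OD600 0.1, and set each up with and without 0.25 mM IPTG. I will include medium blanks and a nonfluorescent parent for background, then read OD and fluorescence every 15 minutes. The figure to report is background-corrected fluorescence per OD relative to the induced non-targeting control at similar density. If it is still falling when growth ends, I will passage the cells into fresh medium with IPTG.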